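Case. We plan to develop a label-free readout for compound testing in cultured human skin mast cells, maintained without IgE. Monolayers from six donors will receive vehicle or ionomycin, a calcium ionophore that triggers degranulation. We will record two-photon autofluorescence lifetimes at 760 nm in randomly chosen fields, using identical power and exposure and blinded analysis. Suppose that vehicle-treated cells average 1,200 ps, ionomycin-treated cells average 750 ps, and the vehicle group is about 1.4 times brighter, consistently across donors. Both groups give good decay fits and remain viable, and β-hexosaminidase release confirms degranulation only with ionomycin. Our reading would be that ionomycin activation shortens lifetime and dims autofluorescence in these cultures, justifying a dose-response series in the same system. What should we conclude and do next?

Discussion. Autofluorescence lifetime reports a cellular change provided that the light comes from the cells, enough photons are collected, and imaging treats both groups alike. Each condition can be checked against this design.

An added compound could supply its own short-lived emission. As a matter of known chemistry, that concern applies to the fluorescent ionophore A23187, whereas ionomycin is essentially nonfluorescent under this excitation. An extra emitter would also tend to brighten the treated cells, and these become dimmer.

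Dimming could itself bias fitting by giving background more weight. However, a 1.4-fold difference is modest, both groups fit well, and a shift of 450 ps is large for such an error. The lifetime ratio of 1.6 is also reasonably close to the brightness ratio, as expected when fluorophores lose their excitation faster. Unequal bleaching and selective sampling are poor explanations given identical exposure, random fields and blinding. Retained viability argues against dying cells, and consistency across six donors excludes one unusual culture.

The absence of IgE would matter for antigen stimulation, which requires sensitized receptors. Ionomycin bypasses those receptors by raising calcium directly, and β-hexosaminidase release confirms that it worked. Cultured cells may differ from mast cells in intact skin, but both the claim and the next experiment stay within the same cultures.

The origin of the signal remains open. Excitation at 760 nm captures NAD(P)H and potentially granule constituents, so calcium-driven metabolism, granule loss or both could produce the change. That would matter if lifetime were being declared a specific measure of exocytosis. The proposed reading says only that ionomycin activation shortens lifetime and dims the cells, which holds under any of these mechanisms. Whether the optical response is graded is precisely what a concentration series will reveal.

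The stated conclusion is supported with high confidence. The ionomycin dose-response series should proceed in the same system, using the existing imaging and release measurements unchanged.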